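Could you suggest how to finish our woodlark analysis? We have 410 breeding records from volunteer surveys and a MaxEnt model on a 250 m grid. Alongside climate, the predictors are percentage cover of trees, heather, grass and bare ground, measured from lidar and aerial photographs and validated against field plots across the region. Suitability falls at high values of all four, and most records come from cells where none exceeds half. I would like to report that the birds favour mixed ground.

That is a reasonable reading, and you can test it in the ordinary way. Curves like yours are ambiguous when the predictors are consensus scores merged from several classified maps, because disagreement among the maps also keeps every class low. Your predictors are measured fractions checked against field plots. A cell with no dominant cover really is mixed, so there is no need to screen for classification uncertainty.

1. Clean the records. Keep those located accurately enough for a 250 m grid and collected close to the imagery dates, and remove duplicates within cells.

2. Draw background points from the areas the volunteers surveyed, so that easy access is not mistaken for good habitat.

3. Examine correlations among predictors. If the four fractions sum to nearly 100, leave one out as a reference, since more of one necessarily means less of the others.

4. Tune regularisation and feature classes using spatially blocked cross-validation, and report performance on the withheld blocks.

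5. Plot responses over cover combinations that actually occur. Note where suitability peaks and whether the peak stays in place across folds.

6. Test mixture directly. Calculate Shannon diversity, H = -sum(p × ln p), from the cover proportions in each cell, treating zero proportions as contributing zero. Compare H at records and background points, and see whether adding it improves prediction on withheld blocks. With your layers, H describes real variety on the ground.

7. Write up the result with the cover ranges and their uncertainty. If the pattern holds, you can state that breeding woodlarks were associated with mosaics of trees, heather, grass and bare ground at the 250 m scale. Describe the output as relative suitability, since presence records alone establish neither occupancy probability nor breeding success.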